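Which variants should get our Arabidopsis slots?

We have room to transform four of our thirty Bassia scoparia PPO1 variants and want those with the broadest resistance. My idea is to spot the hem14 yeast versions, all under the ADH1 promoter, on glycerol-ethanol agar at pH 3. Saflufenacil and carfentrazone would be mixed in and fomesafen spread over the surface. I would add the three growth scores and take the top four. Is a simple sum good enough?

Best answer: Two of your three scores risk rewarding variants that have no resistance. Your pH suits saflufenacil, which inhibits this yeast more at 3 than at 6. Carfentrazone goes the other way, so acidic agar can hand points to sensitive strains. And wild type grows through 500 µM surface-applied fomesafen at either pH, even though that compound inhibits the enzyme and controls plants.

Make two media. Use pH 3 for 500 µM saflufenacil and pH 6 for 100 µM carfentrazone, which means 5 mL and 1 mL per liter of the respective 100 mM DMSO stocks. Don't be put off by doses several hundred times the enzyme IC50s, as resistant variants still grow densely on them.

Try wild type on both before committing the thirty, and look for almost no growth. Then score each variant against a DMSO plate of the same pH. For breadth, rank by the poorer of its two scores.

Drop fomesafen from the ranking, transform the best four that resist both other compounds, and test fomesafen on the resulting plants.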